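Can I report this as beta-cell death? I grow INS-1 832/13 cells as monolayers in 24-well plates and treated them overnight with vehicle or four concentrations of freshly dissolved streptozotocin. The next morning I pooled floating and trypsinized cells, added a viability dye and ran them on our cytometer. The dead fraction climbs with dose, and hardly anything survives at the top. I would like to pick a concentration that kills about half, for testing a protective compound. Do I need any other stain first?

INS-1 832/13 is a clonal beta-cell line, so every cell you counted belongs to the population you care about. You need no further stain, and can report the result as death of that line.

A cell-type marker matters in intact islets, where beta cells have neighbors. Streptozotocin enters through GLUT2, but that does not guarantee that those neighbors survive. In mouse islets over 16 hours, expect selective beta-cell loss near 1 mM and death of almost everything at 1.5 mM. Cytokines can also kill both populations, so islet work needs separate survival estimates at the chosen dose. Your wells contain no second population whose death could be misattributed.

Go ahead as planned. Exclude debris, divide living cells by all cells, and normalize that fraction to vehicle. Fit survival against log concentration, read off the dose giving half survival, and confirm it in independent passages. Keep collecting the floating cells and dissolving the drug fresh. When testing your compound, include a compound-only well. Take the dose from your own curve, since islet doses need not transfer to a cell line.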